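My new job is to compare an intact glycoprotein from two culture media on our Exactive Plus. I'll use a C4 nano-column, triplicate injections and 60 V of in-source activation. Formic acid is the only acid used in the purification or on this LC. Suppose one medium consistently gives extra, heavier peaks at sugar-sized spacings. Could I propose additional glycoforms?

Heavier peaks always raise the question of whether something is merely riding on the molecule. A clinging additive can survive a seemingly harsh treatment and pass for a new species. Trifluoroacetic acid (TFA) does this on such instruments: adducts can stay near 30% at the full 100 V in-source, whereas All Ion Fragmentation at 10 eV leaves about 3%. Diluting TFA doesn't cure it, though replacing it with difluoroacetic acid and using the collision cell nearly does.

But TFA adducts need TFA, and neither my samples nor my LC ever meet it. I'll keep the method as written, match the spacings to sugar residues, and count clean isotope patterns present in all three injections. I can report those as additional glycoforms, with compositions proposed from intact mass.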